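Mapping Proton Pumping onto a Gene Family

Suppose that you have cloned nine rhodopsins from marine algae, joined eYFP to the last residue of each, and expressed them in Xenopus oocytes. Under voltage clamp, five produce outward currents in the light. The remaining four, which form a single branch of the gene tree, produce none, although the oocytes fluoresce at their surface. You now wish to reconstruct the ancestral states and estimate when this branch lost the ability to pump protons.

The reconstruction requires evidence of a loss, and these recordings do not yet supply it. A fluorescent protein attached directly to the C terminus can silence a working rhodopsin, as can a small epitope tag. Surface fluorescence reveals only location. Code the four genes as undetermined and proceed as follows.

1. Prepare each protein untagged, with its native C terminus. This version alone is insufficient, because poor surface delivery can also conceal activity.
2. Prepare a second version that addresses both obstacles. Trim any predicted N-terminal targeting peptide. Join, in order, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, the trimmed candidate, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.
3. Compare both with the original fusion and a known pump in the same oocyte batches. Inject about 30 ng of cRNA, incubate for two to three days at 16°C with 1 µM all-trans-retinal, and record light responses from −120 to +30 mV.
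4. Interpret any recovery. Current restored by tag removal alone implicates the tag. If the leader raises both surface fluorescence and current, delivery was probably limiting.
5. Confirm proton pumping. Current should survive replacement of sodium with N-methyl-D-glucamine and chloride with aspartate. It should remain outward, weakening at negative voltages and at acidic external pH over roughly pH 5.6–8.8. Reversal suggests a channel, so recheck the clone, particularly the conserved helix III arginine.
6. If every version remains silent, seek an independent assay with untagged protein.

Only then assign states on the tree, since a shared sensitivity to tagging could otherwise masquerade as an evolutionary event. The design rests on essentially one protein, and many rhodopsins tolerate direct fusions. The five active constructs need no rebuilding.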